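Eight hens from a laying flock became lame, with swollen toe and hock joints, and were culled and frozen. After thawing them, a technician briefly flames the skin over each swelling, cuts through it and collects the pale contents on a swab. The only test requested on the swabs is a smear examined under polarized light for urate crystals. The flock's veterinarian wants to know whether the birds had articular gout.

**1. When does swabbing through briefly flamed skin give misleading results, and is this such a case?**

It misleads when swabs from thawed carcasses are cultured. Skin bacteria can multiply as the body thaws, escape the heat and be carried into the joint. Even a few then grow into colonies that conceal a pathogen or are mistaken for one. For culture, it makes sense to use 70% alcohol before the flame and to start with normal-looking control joints. These swabs, however, are examined only for crystals. Nothing is grown, and a few skin bacteria cannot create a urate deposit. The technician can carry on without extra disinfection or contamination controls.

**2. How should the samples be taken and examined?**

Record which joints are swollen. Remove any litter and droppings as usual, since bird droppings contain urates, and make sure the site is dry. Open the joint with a clean blade and note whether the contents are white and chalky or pasty. Collect material from inside on a dry swab and roll it thinly onto a labeled slide. Let it dry in air, avoiding watery stains and formalin, which can dissolve the crystals. View the smear between crossed polarizers and look for bright, needle-shaped crystals. Finally, open the joint fully, describe the deposits and inspect the kidneys, because impaired urate excretion is a common cause of gout.

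**3. What can the veterinarian conclude?**

Abundant, strongly birefringent needles from a joint with chalky deposits support a diagnosis of articular gout, and the result can be reported in the ordinary way. If a swollen joint yields no crystals, a second smear or histology is reasonable. The crystal examination does not say whether infection was also present, but it answers the question asked, and more thorough skin disinfection would not alter that answer.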